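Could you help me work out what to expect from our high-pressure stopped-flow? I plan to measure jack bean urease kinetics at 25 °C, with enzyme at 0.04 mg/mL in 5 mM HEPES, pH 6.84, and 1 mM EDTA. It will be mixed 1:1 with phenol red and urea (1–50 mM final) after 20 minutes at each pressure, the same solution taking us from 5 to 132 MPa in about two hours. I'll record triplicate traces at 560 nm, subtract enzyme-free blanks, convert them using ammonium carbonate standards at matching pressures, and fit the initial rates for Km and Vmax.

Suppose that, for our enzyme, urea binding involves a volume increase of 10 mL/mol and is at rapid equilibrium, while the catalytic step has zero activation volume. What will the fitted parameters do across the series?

My first question is whether an indicator assay developed for stable, soluble enzymes at atmospheric pressure transfers to these conditions. It relies on the enzyme staying active, on absorbance tracking product predictably, and on the pH staying where the kinetics change little.

Could urease gradually denature? Since one solution goes through rising pressures, any loss would masquerade as a positive activation volume. A 10% loss would mimic roughly 2 mL/mol, so it wouldn't take much. However, irreversible unfolding of robust enzymes generally takes several hundred MPa or added heat. Jack bean urease is a sturdy hexamer, here at 25 °C and near neutral pH, with EDTA protecting its thiols from trace metals while leaving its buried nickel in place. I expect little loss, and a final run back at 5 MPa would reveal any.

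Next I wonder about the acid-base chemistry. Pressure shifts the ionization of phenol red, ammonium and carbonic acid, changing the absorbance produced per urea hydrolysed. That could distort Vmax appreciably, but ammonium carbonate standards at matching pressures reproduce the equilibrated products and correct for it. HEPES itself should shift by only roughly 0.1 pH unit, which matters little near urease's broad optimum, provided the rates come from the early part of each trace.

That leaves the thermodynamics. At rapid equilibrium, Km is the dissociation constant, and pressure opposes binding that increases volume. The Km ratio is exp(ΔVΔP/RT), and 10 mL/mol over 127 MPa gives 1.27 kJ/mol against an RT of 2.48 kJ/mol.

I therefore expect Km to rise about 1.67-fold, with ln Km linear in pressure, while Vmax stays essentially constant and Vmax/Km falls by about 40%. An illustrative Km of 3 mM would become 5 mM, well within your urea range. Compression adds only a small concentration correction, roughly 5% at the highest pressure.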